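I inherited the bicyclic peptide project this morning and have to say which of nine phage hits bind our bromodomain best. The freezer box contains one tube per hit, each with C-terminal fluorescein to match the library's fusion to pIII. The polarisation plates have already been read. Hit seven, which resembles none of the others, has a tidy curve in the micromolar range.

My instinct is to cross off seven, but what has actually been measured? Only its fluorescein conjugate. That end carried pIII, yet a dye is chemically different, and multivalent display might have concealed an attachment penalty. Seven could be nanomolar by itself. It could also be a poor binder that survived through avidity, and I have no basis for guessing which.

I'll request all nine unlabelled and N-terminally labelled. Comparing label positions will flag interference, while surface plasmon resonance on the unlabelled set will decide the ranking. Seven stays until then.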